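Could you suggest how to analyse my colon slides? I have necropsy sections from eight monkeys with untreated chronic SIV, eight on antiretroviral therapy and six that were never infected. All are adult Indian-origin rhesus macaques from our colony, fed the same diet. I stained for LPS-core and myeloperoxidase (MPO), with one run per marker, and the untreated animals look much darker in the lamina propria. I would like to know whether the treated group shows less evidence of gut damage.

You can compare these groups directly and read more staining as a sign of more damage. That reading becomes unsafe when species with different resting levels are compared. Healthy African green monkeys, for example, can stain like infected rhesus while their epithelium is intact. Your animals are all rhesus from one colony, so your uninfected group is the right reference for both infected groups.

1. Code the slides so that the person scoring them does not know the treatment.
2. Photograph about 9–12 fields per animal at 200×. Select them by a fixed rule, skipping folds and tears.
3. Set one detection threshold for each marker, using your negative staining controls, and keep it for every slide.
4. For each field, calculate 100 × positive area / tissue area in the lamina propria, separately for LPS and MPO.
5. Average the fields to get one value per marker for each monkey. Your sample size is the number of monkeys.
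6. Plot all the animals by group. Estimate the difference between treated and untreated animals with a confidence interval, then compare each group with the uninfected controls. If the values are strongly skewed, a Kruskal–Wallis test followed by adjusted pairwise comparisons is suitable.

Expect hardly any MPO-positive cells in the uninfected colons. In rhesus, increases in MPO and LPS above that healthy level are useful signs of inflammation and microbial entry through a damaged barrier.

If both markers are lower in treated than in untreated animals, report that therapy is associated with less evidence of gut damage. If the treated animals still sit above the controls, report that some remains. Should the intervals be wide, say that groups of this size leave the difference uncertain. The slides you already have are suited to your question, so go ahead and score them.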